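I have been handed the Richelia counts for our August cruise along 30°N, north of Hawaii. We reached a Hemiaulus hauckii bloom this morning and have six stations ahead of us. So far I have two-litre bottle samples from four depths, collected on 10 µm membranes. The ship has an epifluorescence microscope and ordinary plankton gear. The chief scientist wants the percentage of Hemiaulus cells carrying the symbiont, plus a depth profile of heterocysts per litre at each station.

Most people would start by counting yellow-orange trichomes on the membranes. Here that could give me nearly zero even if almost every host is occupied. In these blooms Richelia can fluoresce only red, like the host's chloroplasts, and optical interference from the filter hides it. Orange symbionts in Rhizosolenia or H. membranaceus can be counted directly, but they cannot validate a zero for H. hauckii.

What I need most is living cells, crushed on glass. I cannot assume preserved material will serve, so I must request a tow before we leave. My plan is as follows.

1. I will count hosts by species on the membranes and divide by the volume examined.
2. At every station I will take a gentle net tow and mount the live catch in seawater on glass slides.
3. I will select H. hauckii cells from many chains and count them first. Then I will press the coverslip lightly and tease the contents apart, since only some intact cells show their symbionts.
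4. With optics that pass red emission, I will call a host positive if it holds a trichome with a terminal heterocyst, noting colour and heterocyst number. A negative requires dispersed contents. Unreadable cells get their own tally.
5. Prevalence will be positives divided by cells scored. Heterocysts per litre will be bottle hosts per litre × prevalence × mean heterocysts per positive host.

Near-universal occupancy and about two heterocysts per cell would be plausible, but the evidence comes from one region and I need my own ratios. I will compare filters, intact cells and crushed cells today and whenever the water mass changes.

Variation among chains and tows will give my uncertainty. My report must say that the profiles assume the tow ratios hold at every depth, and that nitrogen fixation needs separate measurement.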